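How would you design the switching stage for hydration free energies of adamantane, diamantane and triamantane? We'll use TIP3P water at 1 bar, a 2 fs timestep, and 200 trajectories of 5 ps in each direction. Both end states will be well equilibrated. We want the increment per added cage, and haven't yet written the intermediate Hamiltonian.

The demanding part is that an occupied region must become empty almost at once. A preset schedule takes no notice of whether such a transition has happened. It keeps pushing on configurations that are overdue to change, and the surplus work is lost when they finally do.

Under linear coupling, your overdue configurations have water inside the cages. Insertion work will be inflated, probably most for triamantane, and an error that grows with size could pass for part of your increment.

Build in feedback by using enveloping distribution sampling together with soft-core interactions. With A decoupled, B coupled and β = 1/kT, write

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))].

For each solute, collect the mean μ and standard deviation σ of U_B − U_A at both ends, using the same energy definitions as in the switches. Take E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). With α negative, trapped water raises the effective coupling and is driven out sooner, at less cost.

Try α = −10 and tune it for low dissipation. Near zero you recover linear coupling, while very negative values squeeze the intermediate distributions too much. Advance λ linearly, include the changing E in the work, and add E(1) to the A-to-B Bennett acceptance ratio estimate.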